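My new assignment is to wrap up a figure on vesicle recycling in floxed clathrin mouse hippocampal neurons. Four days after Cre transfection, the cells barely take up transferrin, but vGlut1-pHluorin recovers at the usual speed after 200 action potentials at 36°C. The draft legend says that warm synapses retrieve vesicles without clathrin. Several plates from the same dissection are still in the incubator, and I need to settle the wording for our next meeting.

I cannot support that legend until I know how much clathrin remains. Transferrin uptake is largely lost with a quarter left, when retrieval can still look normal. Near an eighth, I should expect severalfold slowing, and I cannot count on warmth or a long train to bypass it.

So I will sample the remaining plates daily until loss reaches at least 90%. My measure will be background-subtracted clathrin staining in transfected somata divided by that in untransfected neighbors. On the same days I will assay uptake and record pHluorin, normalize as (F − baseline)/(peak − baseline), and take the initial slope in percent per second. Then I will plot both readouts against residual clathrin. Published results are mixed, so this plot is my check on whether those thresholds apply here.

If retrieval fails, I will test wild-type rescue, confirm that external acid quenches the lingering signal, and check that other endocytic proteins are unchanged. If it never fails, the legend will say only that it tolerates the depletion we measured.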